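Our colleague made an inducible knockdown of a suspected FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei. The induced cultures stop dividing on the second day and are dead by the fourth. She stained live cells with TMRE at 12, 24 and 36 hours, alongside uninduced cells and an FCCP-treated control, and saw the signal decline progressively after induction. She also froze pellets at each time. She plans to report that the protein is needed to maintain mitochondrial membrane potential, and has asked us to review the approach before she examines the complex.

Most people would begin with TMRE staining, and for this line that is the right choice.

The stain misleads when a knockdown leaves enough ATPase to sustain the potential. The enzyme has so much spare capacity that cells can lose most of it and still grow and stain normally. Such lines are best screened for sensitivity to carboxyatractyloside, which blocks the ADP/ATP carrier and tends to separate them from controls much better than oligomycin does.

Her cells stop dividing on the second day and then die, so no reserve is hiding the defect. A drug sensitivity assay needs cells that keep growing, and here it would mostly record death from the knockdown itself. She should continue with early, direct measurements.

1. Repeat the time course with independent inductions, counting cells at each point. Keep cell density, dye concentration and staining time the same across samples.
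2. Gate on intact, living cells, because dying cells lose their potential whatever is killing them.
3. Subtract the median fluorescence of the FCCP control from each sample, then divide the induced value by the matched uninduced value. Include parental cells with and without inducer.
4. Check that the signal starts falling before growth stops. That order supports depolarization as an early consequence of losing the protein.
5. Confirm target depletion in the early pellets, and run blue native immunoblots for FoF1 monomers and dimers. Accumulation of free F1 would point toward an Fo defect.
6. Measure ATP-driven polarization with safranin O in freshly permeabilized cells from an early time point. Blot for the carrier too, since ATP must pass through it to reach the enzyme.

If depolarization comes first, her statement about membrane potential stands. The native blots and the functional assay will show whether she can also attribute it to loss of the ATPase.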